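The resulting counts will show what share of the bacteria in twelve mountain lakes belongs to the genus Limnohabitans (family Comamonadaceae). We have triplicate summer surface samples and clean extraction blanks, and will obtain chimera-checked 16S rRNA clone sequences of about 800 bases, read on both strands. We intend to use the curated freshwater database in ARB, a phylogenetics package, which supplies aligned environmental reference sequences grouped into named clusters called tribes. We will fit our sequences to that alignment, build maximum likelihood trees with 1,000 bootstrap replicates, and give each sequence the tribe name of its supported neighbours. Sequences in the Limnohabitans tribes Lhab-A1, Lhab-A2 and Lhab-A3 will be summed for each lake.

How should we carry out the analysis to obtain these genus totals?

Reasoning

The totals depend on three tribe names covering the same organisms as one genus name, so what does the database actually guarantee? It supplies an alignment, but it also imposes its own boundaries. Tribes are clusters drawn around environmental sequences, whereas a genus is anchored by the type strains of its described species. The two need not coincide. The scheme also contains Lhab-A4, and a genuine Limnohabitans sequence from a mountain lake might fall between the named tribes. Either would be left out of the proposed sum.

Would bootstrapping expose that? No, because it measures how consistently the alignment supports a grouping among the sequences supplied. If neighbouring genera are poorly represented, a clone from one of them could sit beside a Lhab tribe with strong support simply because its true relatives are absent. Errors could therefore run in both directions, and differ between lakes as their communities differ.

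Are 800 bases enough? A difference of 3% amounts to 24 positions, which is useful information, although Comamonadaceae genera are close and some branches will remain unresolved. Placing the clones on a tree built from nearly complete sequences should handle most of them. Could amplification distort the shares? Primer preference and gene copy number mean that these are proportions of recovered genes rather than cells, but that is an ordinary limit of clone libraries and does not change how I would classify them.

I am fairly sure that equating those three tribes with the genus is unsafe, though I cannot tell how large the error would be. I would keep ARB and maximum likelihood, but add full-length type-strain sequences for Limnohabitans and its relatives, including Curvibacter, Rhodoferax, Polaromonas and Acidovorax. Then I would count every clone within the supported Limnohabitans group, whatever its tribe label, and divide by all bacterial clones in that sample. Unresolved borderline clones should be reported separately, giving each lake a lower and an upper estimate.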